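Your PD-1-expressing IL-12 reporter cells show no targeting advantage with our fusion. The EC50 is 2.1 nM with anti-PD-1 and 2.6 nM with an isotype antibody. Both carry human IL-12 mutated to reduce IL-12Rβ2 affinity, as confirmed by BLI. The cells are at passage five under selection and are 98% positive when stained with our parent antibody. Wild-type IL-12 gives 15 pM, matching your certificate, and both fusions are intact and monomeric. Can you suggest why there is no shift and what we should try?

The likeliest explanation is the choice of mutation. IL-12 is thought to attach through p40 and IL-12Rβ1, then recruit IL-12Rβ2 through p35 to signal. Your mutant probably still binds cells through IL-12Rβ1, so a second anchor adds little. BLI against IL-12Rβ2 alone wouldn't reveal that. Your wild-type result and staining argue against a fault in the cells.

First, titrate the isotype fusion and Fc-matched wild-type IL-12 on the cells at 4°C (about 10 pM to 1 µM), detecting with anti-Fc and subtracting background on receptor-negative cells. Include the anti-PD-1 fusion and parent, since staining with the parent doesn't establish that the fusion binds.

If the isotype fusion binds about as well as wild type, switch to p40 mutants weakened at IL-12Rβ1, with wild-type p35. Choose ones that bind cells poorly but still signal at high concentrations, then remeasure the shift. A milder p35 mutant is a less certain option.

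If instead PD-1 binding is impaired, move the IL-12 away from the binding sites, typically to the Fc C-terminus. If PD-1 binding is normal and the isotype fusion barely binds, try a longer flexible linker, around 15 to 25 residues, or another attachment site.

Long incubations can also hide an advantage through PD-1 internalization or ligand depletion. Pulse for 30 to 60 minutes, wash, and read at the usual time, with and without a 100-fold excess of parent antibody. A blockable shift shows that targeting works. Also try fewer cells in a larger volume.

Before dropping the construct, test pSTAT4 in activated primary T cells, gated by PD-1 level with a noncompeting clone.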